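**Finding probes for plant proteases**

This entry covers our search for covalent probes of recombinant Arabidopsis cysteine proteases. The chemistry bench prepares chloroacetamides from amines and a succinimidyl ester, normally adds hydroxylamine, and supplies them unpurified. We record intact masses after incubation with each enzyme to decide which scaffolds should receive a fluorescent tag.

A rushed screen could write off a protease as unmeasurable when the hydroxylamine quench had removed its signal. This happens with some deubiquitinases. Its frequency in plant enzymes is unknown, so check directly.

1. Before ordering plates, incubate every protease under screening conditions with DMSO, hydroxylamine alone, and amine-free reaction mixture both quenched and unquenched. Even close homologues can differ.
2. Compare absolute signal, mass and adducts, because percentage labelling conceals a shrinking peak.
3. Request unquenched plates for enzymes whose signal falls with hydroxylamine, provided their unquenched blanks stay mostly unmodified. If those blanks are heavily acylated, request less ester or purified products. Tolerant enzymes can take aliquots freshly quenched at the tested concentration.
4. Include reagent-only wells, since surviving ester adds about 76 Da per acylation.
5. Keep expected single adducts that outperform the purified parent at equal concentration. Exclude repeated labelling, which suggests indiscriminate reaction.
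6. Rank within one enzyme and quench condition, then retest purified hits and assess selectivity separately, because strong labelling may merely reflect reactivity.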